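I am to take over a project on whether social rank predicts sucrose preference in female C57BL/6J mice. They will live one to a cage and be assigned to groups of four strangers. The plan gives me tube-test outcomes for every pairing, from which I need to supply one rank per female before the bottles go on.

What would make me believe those ranks? A win tally won't, since luck alone would sort four mice. In unfamiliar, singly housed males of this strain, a week in the tube leaves ranks unsettled, and they hold better after resident-intruder encounters. That evidence is thin, labs get different results, and the pattern isn't established in females. I need to check my own animals.

I'll schedule at least seven days with two round robins each, the second in reverse order, and keep Elo ratings. I'll score how well the order carries over and how often each pair repeats its winner, then compare both with coin-flip simulations across all groups.

If a group keeps shuffling, the male procedure is worth trying. Each pair would meet once in each animal's home cage, under dim red light, for 30 minutes to 1 hour, and I would watch for weight loss.

So the bottles go on for groups with an identical order through at least four round robins. The rest stay unranked while I try the encounters and retest.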